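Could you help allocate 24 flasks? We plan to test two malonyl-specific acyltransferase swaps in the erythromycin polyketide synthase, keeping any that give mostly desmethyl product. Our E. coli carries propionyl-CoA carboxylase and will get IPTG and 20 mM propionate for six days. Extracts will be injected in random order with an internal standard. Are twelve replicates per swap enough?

Instrument drift would be the common worry, but your randomized injections and standard cover it. What strikes me is that every flask shares one unverified diet, and a deficiency common to all replicates gives a reproducible underestimate. Healthy growth is little reassurance: worm larvae that mature on heat-killed bacteria can stall on half as much, probably because some nutrient was already marginal.

Your marginal nutrient is malonyl-CoA. Against propionate-derived methylmalonyl-CoA, it is scarce enough that both swaps could make mostly methyl product and be confidently, wrongly rejected.

Spend the flasks on varying supply. First schedule time to add matC and matB, for malonate import and activation. Then test each swap in both hosts, with and without 20 mM neutralized malonate, keeping propionate throughout. Triplicates make 24. The ratio can shift over a hundredfold, so apply your cutoff to the malonate-fed matBC cultures, after checking that desmethyl titre itself has risen.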